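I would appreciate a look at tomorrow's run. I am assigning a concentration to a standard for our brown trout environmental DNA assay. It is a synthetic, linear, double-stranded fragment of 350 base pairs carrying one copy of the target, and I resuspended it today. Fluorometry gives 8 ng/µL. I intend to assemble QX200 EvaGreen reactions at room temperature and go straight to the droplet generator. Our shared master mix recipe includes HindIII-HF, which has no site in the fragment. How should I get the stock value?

Your plan is sound, and you can go straight to droplets. Bench setup causes trouble when the count depends on an enzyme opening supercoiled plasmids or separating tandem copies, since HindIII-HF may cut very little in that supermix until warmed to 37 °C. Your standard is a short linear molecule with a single target. Nothing needs cutting, so a warm incubation or digestion gel would add nothing, and you may omit the enzyme.

Your fluorometer reading corresponds to roughly 2 × 10¹⁰ copies per microliter. Tomorrow, make fresh serial dilutions in low-binding tubes, aiming for a few levels between about 100 and 2,000 copies per microliter of final reaction. Run each in triplicate with no-template wells, and cycle as usual.

Set the threshold between the negative and positive clusters. Multiply each reported concentration by the reaction volume divided by the template volume, and then by the serial dilution factor. Check that the levels agree, and report their mean and spread as the stock value.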